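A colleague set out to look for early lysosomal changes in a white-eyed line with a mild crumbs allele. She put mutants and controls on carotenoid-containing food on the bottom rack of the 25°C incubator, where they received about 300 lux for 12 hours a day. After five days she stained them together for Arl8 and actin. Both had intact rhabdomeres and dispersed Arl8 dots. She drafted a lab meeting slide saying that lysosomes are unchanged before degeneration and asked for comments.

The parallel staining was sound, but the slide goes beyond the evidence. Control Arl8 compartments should run in rows beside the rhabdomere bases. Dispersed dots with few clusters suggest underexposure, and since the mutant phenotype also needs light, her rack may have concealed it.

The most useful change is to increase the daytime level to 2,100–2,500 lux, checked with a meter beside the vials. That sounds harsh for white eyes, but 12 dark hours each night keep this mutant's retina intact through day ten. She can retain her food, temperature and five-day duration, and should dissect about six hours after the lamps come on. After confirming control rows and sound mutant rhabdomeres, she should express spot size and intensity relative to that experiment's control mean.

That 300 lux is insufficient remains an inference, and the recommended range comes from one laboratory's work on one allele. Keeping siblings on the old rack would let her check. For other mutants she should pilot the exposure afresh, shortening or dimming it if rhabdomeres deteriorate.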